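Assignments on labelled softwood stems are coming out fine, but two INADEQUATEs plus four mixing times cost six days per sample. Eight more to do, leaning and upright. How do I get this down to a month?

Cut to one INADEQUATE and two mixing times per sample, aiming for three days each. That totals 24 days and leaves about six for setup and repeats.

Since your assignments are established, keep the CP INADEQUATE for the rigid wall, one short mixing time (30 to 50 ms) and one long (about 1 s), matching values you've already used. Run the short one with CP, since it can pick out compression wood galactan in leaning stems, which may be too rigid and disordered to resolve well in either INADEQUATE. Follow the mobile components with quick 1D direct polarisation and INEPT spectra, adding the second INADEQUATE only if those change.

You'll lose buildup curves, so first check that this subset of your existing data supports the same conclusions. If you need transfer rates, spend the spare days on the full series for one leaning and upright pair. Keep all eight samples for replication, and alternate treatments so lost time affects both equally.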